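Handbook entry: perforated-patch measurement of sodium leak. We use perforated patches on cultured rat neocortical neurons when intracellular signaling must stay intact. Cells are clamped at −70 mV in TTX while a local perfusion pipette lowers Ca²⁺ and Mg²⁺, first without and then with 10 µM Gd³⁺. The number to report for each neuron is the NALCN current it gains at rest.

A quick reading of holding current can understate NALCN, because low divalents may also recruit an opposing outward current that Gd³⁺ blocks.

1. Step from −100 to −50 mV in every solution, since that current is voltage dependent.
2. Calculate D(V), the low-minus-normal current minus the same difference in Gd³⁺. Evidence for contamination is limited, so check for reversal well below 0 mV.
3. Take D(−100), where contamination appears minimal, and multiply by 0.7 for resting driving force.
4. Report a rough estimate, never an upper bound, because any NALCN conductance lost with hyperpolarization makes it too low.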